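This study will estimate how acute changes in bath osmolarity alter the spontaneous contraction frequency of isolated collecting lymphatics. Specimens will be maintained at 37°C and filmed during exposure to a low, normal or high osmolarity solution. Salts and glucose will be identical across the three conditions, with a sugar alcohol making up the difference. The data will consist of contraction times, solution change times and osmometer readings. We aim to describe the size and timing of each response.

The analysis will use only solutions adjusted with mannitol. Sorbitol itself slows rat diaphragm lymphatics, by roughly a fifth to a half depending on dose. Because that dose would change with osmolarity, dividing by baseline could not separate the two effects. Adjusting NaCl would introduce ionic effects.

1. We will first compare frequency at the intended glucose concentration and at about 5 mM. High glucose suppresses some lymphatics, so a non-suppressive level will be chosen for all later stages, including equilibration.

2. All three solutions will come from one base. Mannitol in mM will be estimated as target osmolarity minus measured base osmolarity, and each mixture will be verified by osmometer.

3. Validation specimens will spend 5 minutes in glucose-only solution and 20 minutes in the mannitol control at equal osmolarity. Comparison specimens will remain in glucose-only solution. The interval over which they agree will define the permitted exposure. About 20 minutes is expected for rat diaphragm with 16.5 mM glucose, but this cannot be assumed for other tissues or lower glucose.

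4. Experimental specimens will equilibrate without mannitol, spend 5 minutes in the mannitol control, and receive one test solution. Exposure will be timed from first contact with mannitol, so a 20-minute limit leaves 15 minutes for the test. Later data will be excluded, and any accidental equilibration in mannitol will count toward the limit.

5. Frequency in each minute will be expressed as a percentage of the specimen's baseline. The effect will be that percentage minus the corresponding value in time-matched mannitol controls.

6. Peak and late effects will be reported separately, because a dilute bath can cause acceleration followed by slowing, and a single intermediate reading may miss both.

High mannitol doses are not proven fully inert, and hyperosmotic responses vary between laboratories. Conclusions will therefore be restricted to the tissue and duration validated here.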